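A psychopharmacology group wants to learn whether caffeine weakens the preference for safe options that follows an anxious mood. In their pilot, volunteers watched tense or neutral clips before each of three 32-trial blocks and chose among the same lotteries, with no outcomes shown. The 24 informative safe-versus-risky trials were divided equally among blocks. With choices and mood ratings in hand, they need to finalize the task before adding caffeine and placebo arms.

These data arise through two links: a clip changes mood, and mood changes choices. Ratings measure only the first link. The second can weaken across blocks even when every clip works, leaving less of an effect for caffeine to modify.

1. Let d be the mood groups' difference in safe choices in block one. If each block retains a fraction λ of the previous effect, the difference in block b is d × λ^(b−1).

2. Pooling weights each block by its share w_b of informative trials. The pooled difference is therefore dR, where R = Σ w_b × λ^(b−1).

3. If caffeine removes a constant fraction c of the effect, the interaction being sought has size cdR. It suffers the same dilution.

4. Equal thirds give R = (1 + λ + λ²)/3, which is 0.73 for λ = 0.7 and 0.55 for λ = 0.45. Sample size varies roughly with the inverse square of the effect, so this schedule needs about two to three times as many volunteers.

5. R reaches 1 when w_1 = 1. The group should therefore put all 24 informative trials after the first clip, keep only necessary fillers with them, and preregister the first-block mood-by-caffeine contrast. This is the change that matters most.

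6. Additional, later trials trade dilution against noise. A person's observed choice proportion has variance of about τ² + p(1−p)/n, where τ² is the true variance within groups, p is the average proportion, and n counts informative trials. Using pilot estimates, add trials at the start of block two only if they raise R/√(τ² + p(1−p)/n).

Evidence for the decline is limited, and its cause is unknown. Before committing, the group should plot the pilot's choice differences by block and by position within blocks. If the effect is clearly stable, the original schedule can stay.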